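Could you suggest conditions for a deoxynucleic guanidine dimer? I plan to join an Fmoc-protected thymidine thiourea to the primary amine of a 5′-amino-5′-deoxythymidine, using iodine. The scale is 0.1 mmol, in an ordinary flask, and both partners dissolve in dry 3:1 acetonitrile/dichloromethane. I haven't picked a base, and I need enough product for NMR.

Precipitated sulfur is the familiar worry, but in a flask it has no tubing to block.

Your choice of base matters because an additive that can react with a limited intermediate may take it from the intended partner. That becomes costly when the partner is slow enough to be rivalled. With a secondary morpholino NH, the customary base, 2,2,6,6-tetramethylpiperidine (TMP), captures enough carbodiimide to give the major side products, and has to be replaced with excess N-ethylmorpholine.

Your amine, however, is primary, which is just the case for which the TMP procedure is established. Use iodine and TMP in your solvent mixture at the usual loadings, follow the thiourea until it is consumed, and work up and purify the dimer as normal.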